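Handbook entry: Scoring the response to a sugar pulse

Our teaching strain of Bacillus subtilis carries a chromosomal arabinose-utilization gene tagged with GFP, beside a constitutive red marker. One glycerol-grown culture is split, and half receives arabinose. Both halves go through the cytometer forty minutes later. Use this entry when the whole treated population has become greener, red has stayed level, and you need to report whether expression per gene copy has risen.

A hurried calculation would get the size of the response wrong by leaving autofluorescence in the readings. The conclusion that expression per copy rose is sound, however. That inference fails after generations of selection for higher expression, when cells that have amplified the gene without its neighboring marker can take over. Forty minutes is far too short for rare variants to replace a population, so no separate dosage assay is needed.

1. Apply the same single-cell gate to both halves, because chains and clumps look artificially bright.
2. Run an untagged strain under both conditions and subtract its median in each channel. This matters most, since background can make up much of the uninduced signal.
3. Divide the corrected treated green median by the corrected untreated median to obtain fold induction. If the untreated signal is indistinguishable from background, report the difference, because the ratio will be unstable.
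4. Calculate the same ratio for red. A value near one argues against a general change in cell size or protein content.
5. Repeat with independent cultures to estimate variation, and report the result as induction.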